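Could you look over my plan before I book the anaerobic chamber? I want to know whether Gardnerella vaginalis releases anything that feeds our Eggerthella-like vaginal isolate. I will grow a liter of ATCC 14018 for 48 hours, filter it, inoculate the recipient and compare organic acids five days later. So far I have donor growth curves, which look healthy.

Change the donor to UPII 315-A. ATCC 14018, the type strain, has a premature stop codon in its pyruvate formate-lyase gene and secretes no detectable formate. UPII 315-A releases formate, as other Gardnerella do, and your recipient may consume it, so your plan risks missing a real interaction. Healthy growth cannot tell you whether this pathway works. Before making the liter, grow triplicate anaerobic cultures of the new donor for 48 hours, measure formate and subtract uninoculated medium. Scale up once you have confirmed secretion in your own stock.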